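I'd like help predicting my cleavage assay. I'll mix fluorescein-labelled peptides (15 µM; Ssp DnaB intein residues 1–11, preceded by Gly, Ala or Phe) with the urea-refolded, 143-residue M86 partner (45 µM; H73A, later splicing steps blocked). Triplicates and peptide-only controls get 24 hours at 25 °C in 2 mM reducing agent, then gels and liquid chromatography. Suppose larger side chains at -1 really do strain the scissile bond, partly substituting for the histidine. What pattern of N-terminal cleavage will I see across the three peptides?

Let's start with what His73 normally does. This conserved histidine helps activate the scissile amide so that Cys1 can attack it and form a thioester. With later splicing steps blocked, water or thiol cleaves that thioester and releases the N-extein. Removing the histidine should largely stall the first step, and on our supposition a bulky residue at -1 restores some of the activation. Gly supplies essentially no strain, Ala a little and Phe the most.

Now suppose we got a misleading ranking despite clean peptide-only controls. Those controls reveal spontaneous breakdown, but they cannot tell us whether each peptide assembled with its partner. Could we be ranking binding instead? All three share the eleven intein residues that provide most of the binding contacts, and we have a threefold excess of partner for 24 hours. Roughly, moving the dissociation constant from 1 to 10 µM only lowers occupancy from 97% to 77%. To create a severalfold difference, one flanking residue would have to push it towards 100 µM or make association take many hours. That seems unlikely. Incomplete refolding would narrow our margin, but a shared partner preparation should mainly limit all three yields together.

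We might also worry that a single late time point hides rate differences. For that to erase the pattern, even Gly would have to approach completion with neither the histidine nor steric help, which is improbable. At most, Ala and Phe might look closer than their rates really are.

So we should expect Phe > Ala > Gly, with substantial cleavage for Phe, less for Ala, and little or none above background for Gly. Gels and chromatography should show loss of intact peptide and appearance of the labelled cleavage product in that order, while the peptide-only controls stay essentially intact.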